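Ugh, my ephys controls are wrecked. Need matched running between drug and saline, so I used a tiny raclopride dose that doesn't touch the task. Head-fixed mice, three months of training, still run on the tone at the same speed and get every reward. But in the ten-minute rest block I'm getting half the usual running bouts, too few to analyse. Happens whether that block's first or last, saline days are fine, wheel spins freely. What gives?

Most likely it's the raclopride. Self-initiated movement is often more sensitive to dopamine blockade than an overtrained, cued response, so a dose can spare your task and still halve spontaneous bouts. Normal saline days and the lack of an order effect argue against fatigue, satiety or the rig.

Check your existing wheel traces first. Fewer starts with normal speed and duration point to reduced initiation. If the runs are there but too slow or short for your bout detector, relax its threshold for both conditions and you may recover some.

For matched running, I'd use the tone-evoked runs you already have. Match drug and saline segments within each mouse on speed and acceleration, excluding tone onset, reward and licking. Your conclusion will then apply to cued running.

If you need spontaneous bouts, extend rest to 20 to 30 minutes in both conditions, split around the task at fixed times after injection, since raclopride wears off fairly quickly. Pool across sessions and subsample saline bouts to match. You could also pilot half the dose, judging it on rest bouts, though you may lose the neural effect too. Failing that, a motorised wheel gives you matched speeds, at the cost of making the running forced.

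Report the bout reduction too, as it's useful evidence that your dose was active.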